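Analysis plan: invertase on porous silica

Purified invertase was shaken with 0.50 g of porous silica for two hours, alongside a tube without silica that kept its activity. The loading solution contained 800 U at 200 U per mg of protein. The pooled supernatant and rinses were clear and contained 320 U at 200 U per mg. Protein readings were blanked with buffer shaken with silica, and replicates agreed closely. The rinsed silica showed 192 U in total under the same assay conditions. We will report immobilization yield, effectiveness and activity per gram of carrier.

Yield and effectiveness will be calculated from the activity removed from solution, in the usual way.

That calculation fails when shaking with a carrier inactivates enzyme that remains dissolved. The damaged enzyme is then counted as bound, which raises the apparent yield and lowers the apparent effectiveness. A stable tube without carrier cannot rule this out. The sign of trouble is a fall in the specific activity of the unbound enzyme. Here it is 200 U/mg both before and after loading, so the dissolved enzyme is unharmed and no correction is needed.

1. Find the activity removed by subtracting the total in the supernatant and rinses from the total offered. This is 800 − 320 = 480 U.

2. Divide the activity removed by the activity offered to obtain the yield. This is 480/800, or 60%.

3. Divide the activity observed on the silica by the activity removed to obtain the effectiveness. This is 192/480, or 40%, meaning that the bound enzyme works at two fifths of its rate in solution.

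4. Divide the observed activity by the carrier mass. This is 192/0.50, or 384 U per gram.

5. Carry the replicate errors through these calculations and report each value with its uncertainty. State the assay conditions, and record that the liquid was clear, since any precipitated enzyme would have been counted as bound.

The report will give both specific activities so that readers can see why this calculation is valid. Working in protein gives the same answer, because 4.0 mg was offered and 1.6 mg was recovered, leaving 2.4 mg, or 60%, on the silica. No additional controls or changes in shaking speed are called for, and the three figures will be reported as calculated.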